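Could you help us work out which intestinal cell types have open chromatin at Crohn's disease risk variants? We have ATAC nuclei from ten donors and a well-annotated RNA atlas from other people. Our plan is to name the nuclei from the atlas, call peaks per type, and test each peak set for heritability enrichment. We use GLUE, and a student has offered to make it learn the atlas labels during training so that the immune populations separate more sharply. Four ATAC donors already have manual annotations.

What catches my eye is that the student's loss would see only RNA labels, while every peak set depends on placing ATAC nuclei correctly. Such an addition generally buys nothing, and for GLUE I would predict more mistakes, including among shared types. Misassigned nuclei mix one population's peaks into another's, which can dilute an enrichment or credit it to the wrong cells.

First, run standard unsupervised GLUE on counts with its peak–gene graph. Afterward, transfer the atlas names by k-nearest neighbors, starting at k = 30.

Second, treat the student's idea as an optional experiment. Add λ times the RNA cross-entropy to GLUE's objective, choose λ using two manually annotated donors, and reserve the remaining two for comparison with λ = 0. Keep the seeds and neighbor classifier identical. Judge by balanced accuracy, the mean of the shared types' ATAC recalls. Your tissue could be an exception, but switch only for a gain beyond seed-to-seed differences.

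Finally, call peaks and run the enrichment with the accepted labels. Interpret results cautiously for any immune populations that were often confused with each other.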